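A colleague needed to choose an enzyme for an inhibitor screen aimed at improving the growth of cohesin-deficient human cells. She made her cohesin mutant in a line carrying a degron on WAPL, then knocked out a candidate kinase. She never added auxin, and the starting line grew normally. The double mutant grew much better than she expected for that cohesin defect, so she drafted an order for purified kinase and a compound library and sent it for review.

The order should wait, because the rescue may come from tagged WAPL, which removes cohesin from chromosomes. An uninduced degron can cut abundance as much as roughly tenfold, even without TIR1, though the loss must be measured for each protein. That could spare normal cells yet rescue cohesin mutants, so a common starting line offers no protection. She should blot tagged and untagged cells with a WAPL antibody, then compare single and double mutants in both backgrounds. The screen is justified if the kinase knockout still improves growth with WAPL untagged.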